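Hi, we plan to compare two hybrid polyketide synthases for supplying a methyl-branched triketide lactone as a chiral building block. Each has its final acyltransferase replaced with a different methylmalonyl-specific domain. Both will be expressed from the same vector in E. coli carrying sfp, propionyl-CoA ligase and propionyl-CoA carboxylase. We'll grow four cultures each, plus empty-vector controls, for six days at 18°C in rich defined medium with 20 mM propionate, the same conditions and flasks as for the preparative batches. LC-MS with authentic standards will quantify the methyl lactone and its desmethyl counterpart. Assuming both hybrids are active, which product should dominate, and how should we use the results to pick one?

Let's start at the last extension, where methylmalonyl-CoA gives us the branched lactone and malonyl-CoA gives the desmethyl one. Methylmalonyl-specific acyltransferases generally discriminate strongly against malonyl-CoA, but in their native producers they also have a supply of the right substrate. Ordinary E. coli has malonyl-CoA and very little methylmalonyl-CoA, so there we might get stalling or misincorporation. Our strain, however, has the ligase and carboxylase to convert 20 mM propionate into the required extender, makes its own biotin for the carboxylase, and carries Sfp to activate the carrier proteins.

Next we ask whether specificity survives transplantation. It resides mainly in the acyltransferase's own active site, so it should travel with the domain. Imperfect junctions or poor downstream handling of the branched intermediate could slow either hybrid, but we are assuming both are active, and differences in output are what we want to measure. The extender pool might also decline over six days and let some desmethyl product through. Since we quantify both lactones against authentic standards, we would see that directly, without mistaking a difference in ionization for selectivity. The empty-vector cultures cover background signals.

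Could we pick a winner that then loses in production? That would worry us if we were screening in different vessels or medium, but these are the preparative conditions and flasks. For the same reason, we needn't separate expression level from catalytic efficiency, because either one delivers more building block. Four cultures each should reveal a difference large enough to matter in practice.

We therefore expect the methyl-branched lactone to dominate for both hybrids, and even a surprise there is unlikely to mislead our choice. We go ahead as planned and pick the hybrid with the higher absolute methyl lactone titre. If the titres are within replicate scatter, we take the one with the smaller desmethyl fraction, since it will be easier to purify.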